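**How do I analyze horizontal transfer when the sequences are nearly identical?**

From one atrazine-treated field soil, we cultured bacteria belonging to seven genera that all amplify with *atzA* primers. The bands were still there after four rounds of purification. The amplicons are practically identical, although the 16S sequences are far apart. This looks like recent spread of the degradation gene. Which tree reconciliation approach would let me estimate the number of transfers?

**Best answer**

Reconciliation assumes that each gene sequence belongs to its assigned host, and you have not shown that yet. A little *atzA* DNA from one source, accompanying unrelated colonies, would also give identical amplicons across genera. Four purifications do not exclude this, since trace signals can outlast five.

For a transfer claim, I would sequence the genome of every proposed host, using early purified cultures. Require *atzA* to sit within recognizable flanking DNA, and divide its read depth by the median chromosomal depth. Expect about 1, or more on a multicopy plasmid. Map the raw reads to the gene too, because assemblers can drop plasmids. Trace template, at a thousandth of carrier abundance or less, will usually leave no reads or a few strays. If depth is intermediate, examine several colonies for mixture or gene loss.

Build your trees from the hosts that pass, and compare their flanking regions for shared mobile elements. How often bands mislead for this gene is uncertain, and a low signal alone cannot distinguish extracellular DNA, rare carrier cells and laboratory contamination.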